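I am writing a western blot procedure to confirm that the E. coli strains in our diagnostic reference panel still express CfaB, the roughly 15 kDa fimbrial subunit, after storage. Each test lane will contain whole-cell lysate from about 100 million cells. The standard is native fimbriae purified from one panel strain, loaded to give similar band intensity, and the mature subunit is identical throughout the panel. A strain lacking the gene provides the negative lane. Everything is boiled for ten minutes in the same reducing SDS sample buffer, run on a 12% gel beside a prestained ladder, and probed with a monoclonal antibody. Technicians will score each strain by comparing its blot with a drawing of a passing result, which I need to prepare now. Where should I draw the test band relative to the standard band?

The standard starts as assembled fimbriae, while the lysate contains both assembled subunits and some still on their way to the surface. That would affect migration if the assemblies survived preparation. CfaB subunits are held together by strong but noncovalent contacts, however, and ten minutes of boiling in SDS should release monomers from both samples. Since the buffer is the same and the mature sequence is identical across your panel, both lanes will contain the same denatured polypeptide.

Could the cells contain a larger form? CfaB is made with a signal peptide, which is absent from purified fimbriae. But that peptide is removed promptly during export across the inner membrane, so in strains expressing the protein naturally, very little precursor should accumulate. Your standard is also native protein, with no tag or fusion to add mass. Equal mass does not guarantee equal position, though, because the test subunit travels with the contents of 100 million cells. It has been found experimentally that lysate can slow CfaB, leaving its band a little above that of purified fimbriae. This is an empirical point that the sequence would never tell you. Its cause has not been identified, and it is not documented widely enough to promise a particular distance on your gels.

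The fair reference is therefore the standard in the same surroundings as the test protein. Mix purified fimbriae into a matching amount of negative lysate before adding sample buffer, aiming for the intensity of a test band. Run pure standard, spiked lysate, test lysate and plain negative lysate side by side. Comparing the first two lanes over a few runs will reveal the shift and let you set a tolerance.

In the drawing, put the test band slightly above the pure standard and level with the spiked one, and leave the negative lane blank. Tell the technicians in the caption that this small upward offset is compatible with a pass.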